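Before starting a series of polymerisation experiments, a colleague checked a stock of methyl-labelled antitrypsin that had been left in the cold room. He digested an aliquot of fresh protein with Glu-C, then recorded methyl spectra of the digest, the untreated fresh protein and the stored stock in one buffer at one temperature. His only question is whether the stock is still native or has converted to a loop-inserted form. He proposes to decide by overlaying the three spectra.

Keep the Glu-C sample and make the overlay as proposed. The choice of enzyme becomes important when small differences between a polymer and a cleaved monomer are given a structural meaning. Glu-C leaves the inserted strand lacking four residues, and the local methyl shifts this causes, up to about 0.3 ppm, can be misread as contacts or strain. Such work calls for cleavage at P1–P1′ with chymotrypsin.

Here he is only distinguishing native from inserted protein. That transition changes peaks throughout the molecule, and the Glu-C product shows it clearly. Switching to chymotrypsin would consume protein as covalent complex without changing his answer.

He should select several well-resolved peaks that differ between the fresh and digested samples, then see which positions the stock occupies. Native positions at the expected intensity support using it, inserted positions indicate conversion, and both sets together indicate a mixture. He should allow for concentration when comparing intensities, since large aggregates may show up mainly as lost signal. No additional reference is needed.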